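The assembler SPAdes delivers a file of bacterial sequences and a graph of their connections. A plasmid can be missing from both while sitting in the raw reads, possibly discarded for unusual coverage. Because one cleanup produces both files, checking the second adds little. Useful confirmation has to bypass the step that might have failed.

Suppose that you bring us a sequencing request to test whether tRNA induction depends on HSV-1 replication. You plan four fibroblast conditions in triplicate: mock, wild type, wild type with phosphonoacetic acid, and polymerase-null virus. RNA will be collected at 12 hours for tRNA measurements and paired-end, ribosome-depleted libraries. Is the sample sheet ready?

Your two blocked conditions resemble those two files, since one upstream event shapes both. Where assembly can drop a plasmid along with the noise, stopping the polymerase removes most viral RNA along with replication. Both conditions will lack induction, and replication will seem indispensable. A genome analyst can return to the raw reads, but your missing evidence requires another infection, so please revise the sheet before harvesting.

Inhibitors and polymerase deletion both prevent tRNA induction even though it does not strictly require replication. Low viral RNA is the suspected reason. We ask you to add an ICP4-deficient mutant, whose replication fails at a regulatory step while immediate-early transcription stays high. Reserve DNA from every condition for genome qPCR, and RNA for a second tRNA assay. We will add spike-ins to equal amounts of total RNA before depletion, check that rRNA is steady, and report viral reads per million spike-in reads. Compare those values with induction across all five conditions before making any claim of dependence.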